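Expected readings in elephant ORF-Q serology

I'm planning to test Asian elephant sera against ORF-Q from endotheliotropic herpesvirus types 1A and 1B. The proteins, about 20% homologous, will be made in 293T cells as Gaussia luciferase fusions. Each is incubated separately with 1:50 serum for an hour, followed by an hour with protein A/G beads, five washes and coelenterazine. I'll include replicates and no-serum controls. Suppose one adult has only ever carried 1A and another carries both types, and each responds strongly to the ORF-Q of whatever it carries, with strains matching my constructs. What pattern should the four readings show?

The measured material is the luciferase fusion, which starts in the 293T cells. Some may be secreted, lost with debris or misfolded, and these losses could differ between constructs. Matching input luminescence corrects for yield, though not for luciferase cleaved from its antigen. Erasing a strong polyclonal response would require losing nearly all the tagged epitopes, which is unlikely with mammalian expression. The dual carrier also provides a check on both preparations.

In serum, the fusion either stays free or binds antibody. Antibodies to 1A could conceivably bind the 1B protein, but at about 20% homology few surface epitopes should be shared. Cross-reaction would need to involve a substantial part of the response to imitate dual carriage. The identical luciferase tag offers no likely bridge, since elephants have no reason to carry antibodies against it.

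Protein A/G then collects the IgG with its bound fusion. Incomplete capture and dissociation during washing leave some behind, but elephant IgG binds adequately and mature antibodies should largely survive five washes. These losses reduce brightness without selecting for virus type. Free fusion washes away, apart from the small sticky fraction measured by the no-serum controls, and the retained enzyme oxidises coelenterazine to give the reading.

Three readings should therefore be high and one low. The 1A-only adult should be strongly positive for 1A ORF-Q and at or near the no-serum background for 1B. The dual carrier should be strongly positive for both, although the two signals need not be equal.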